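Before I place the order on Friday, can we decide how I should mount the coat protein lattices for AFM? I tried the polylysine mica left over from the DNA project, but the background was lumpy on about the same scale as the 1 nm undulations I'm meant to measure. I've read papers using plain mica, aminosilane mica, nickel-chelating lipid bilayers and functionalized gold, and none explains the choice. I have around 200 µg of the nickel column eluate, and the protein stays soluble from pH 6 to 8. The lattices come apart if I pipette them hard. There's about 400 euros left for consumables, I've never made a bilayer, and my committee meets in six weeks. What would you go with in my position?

I'd use freshly cleaved plain mica, which is cheap and far flatter than your undulations. Keep the His tag: in mildly acidic buffer it can tether lattices loosely, whereas magnesium-driven adhesion may flatten them.

- Dialyse out the imidazole, keeping the lattices in their assembly buffer.
- With a cut tip, apply 20 µl at about 5 µg/ml in 20 mM MES pH 6.5 and 150 mM KCl. That uses just 100 ng.
- Leave covered for 20 minutes, rinse gently and image isolated patches wet at about 100 pN, checking a buffer blank too.

Tethering may not suit every protein, so look for patches slightly taller than your protein's thickness. If little sticks, try pH 6 or more protein, then 10 mM MgCl2 or 1 to 2 mM NiCl2, watching for flattening. Order mica, soft probes and a little APTES, since vapour-silanized mica is your stickier, slightly rougher fallback. Nickel bilayers suit controlled orientation and gold suits covalent attachment, but both would strain your budget and six weeks.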